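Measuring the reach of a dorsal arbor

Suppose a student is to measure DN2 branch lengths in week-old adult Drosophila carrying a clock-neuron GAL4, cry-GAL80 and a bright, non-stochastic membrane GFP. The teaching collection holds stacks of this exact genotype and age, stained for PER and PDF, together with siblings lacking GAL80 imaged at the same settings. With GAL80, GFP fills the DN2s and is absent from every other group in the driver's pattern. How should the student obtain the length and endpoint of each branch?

The student can trace the fibers directly and assign them to DN2s.

Such an assignment goes wrong when the identity of the labeled cells is inferred from the genotype alone. In adult fly brains, there is a clock driver with which cry-GAL80 leaves the CRY-positive s-LNvs and DN1as labeled, even while the fifth lateral neuron goes dark. Tracing all the fluorescence in those flies gives DN2s branches that belong to their neighbors. Each group in a parent driver therefore has to be excluded by observation.

Here the collection supplies that observation. The siblings show which groups the driver can label, the counterstains identify them, and all but the DN2s lack GFP when GAL80 is present. The reporter is bright and non-stochastic, so random labeling cannot account for their absence. The genotype and age also match the flies to be measured. Ordinary tracing proceeds as follows.

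1. Open the stacks from the GAL80 flies and confirm the voxel dimensions, so that distances come out in micrometers.
2. Choose undamaged hemispheres in which the whole arbor lies inside the imaged volume.
3. Locate the GFP-positive DN2 cell bodies by their position and PER-stained nuclei, and note how many are labeled.
4. Follow each neurite through consecutive optical sections. A flattened projection shortens fibers that run in depth and can make crossings look like junctions.
5. Mark the branch points and tips, and sum the three-dimensional distances between successive points along each path. Where the two DN2s run together inseparably, record a shared tract.
6. Describe each tip relative to anatomical landmarks, and summarize the lengths by brain, since two hemispheres from one fly are not independent samples.

No fibers from other cells need to be accounted for. The student should measure the existing stacks and report the lengths and endpoints as those of DN2s.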